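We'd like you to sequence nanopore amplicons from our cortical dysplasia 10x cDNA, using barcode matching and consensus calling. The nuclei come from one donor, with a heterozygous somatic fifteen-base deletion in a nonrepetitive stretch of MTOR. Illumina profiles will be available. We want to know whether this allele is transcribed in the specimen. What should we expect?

Nanopore accuracy is the customary worry, but ordinary read errors won't repeatedly produce that exact fifteen-base deletion in consensus sequences.

Your plan does pick out unusual molecules from a large background, where small error rates can inflate counts. With this workflow, too many nuclei can be called mutant, possibly because chimeras and tag errors attach sequences to the wrong identities. Assigning carrier cell types would therefore need molecular identifiers corroborated by Illumina.

You are asking only whether the transcript exists, though. A deletion-bearing molecule credited to the wrong nucleus still came from your specimen.

We'll run the standard analysis. If the allele is transcribed and captured, expect a minority of consensuses with precisely your deletion, which you can report as evidence of transcription.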